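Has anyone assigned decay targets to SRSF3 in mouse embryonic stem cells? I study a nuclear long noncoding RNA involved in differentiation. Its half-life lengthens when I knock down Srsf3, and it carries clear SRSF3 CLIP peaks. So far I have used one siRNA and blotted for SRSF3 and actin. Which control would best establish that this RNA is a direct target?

The usual first move is a second siRNA plus an SRSF3 rescue. Those address off-target effects, but an indirect consequence of losing SRSF3 would pass both tests.

One such consequence matters here. HeLa cells depleted of SRSF3 also lose RBM7, ZCCHC8 and MTR4, the NEXT complex that feeds RNA to the nuclear exosome. That could stabilize a transcript regardless of its CLIP peaks. The evidence comes from HeLa westerns, so find out whether your stem cells behave similarly.

Above all, add those three proteins and RRP40 to your blot, with diluted control lysate for quantification. You cannot substitute qPCR, because MTR4 protein can drop while its message stays level. Then assay a known NEXT substrate, such as a promoter upstream transcript, in nuclear RNA, with RRP40 depletion as the positive control.

Unchanged proteins and substrate make this explanation unlikely. If the proteins fall, report that turnover depends on SRSF3, possibly through maintenance of NEXT. To test direct action, mutate the binding sites in undepleted cells and follow decay in both nucleus and cytoplasm.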